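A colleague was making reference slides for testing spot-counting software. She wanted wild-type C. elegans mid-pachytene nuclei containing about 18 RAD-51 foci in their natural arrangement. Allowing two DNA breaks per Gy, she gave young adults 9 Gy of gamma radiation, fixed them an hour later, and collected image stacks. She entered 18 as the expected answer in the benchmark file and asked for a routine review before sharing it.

The expected answer needs replacing, or accurate software will appear to miss foci. Standard break yields exceed the gain in foci about threefold. With roughly 0.7 induced foci per Gy plus background, her slides probably hold about 11 per nucleus. Useful landmarks are 12 at 10 Gy and 25 at 30 Gy.

She should remake the slides near (18 − 5) / 0.7 ≈ 19 Gy. Because support for this slope is mixed across laboratories, she should first check it at 0, 10, 20, 30 and 45 Gy, keeping the one-hour recovery. Each dose needs at least six gonads spread over two biological replicates.

She should count by hand in deconvolved stacks taken every 0.2 micrometers, reject apoptotic nuclei, and score tracks as length divided by mean focus diameter. She can then interpolate the dose, verify it in a new batch, and use the manual counts as the benchmark.

Slides made at 60 Gy or above would be unsuitable, since foci then lose their natural concentration in the outer chromosome thirds.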